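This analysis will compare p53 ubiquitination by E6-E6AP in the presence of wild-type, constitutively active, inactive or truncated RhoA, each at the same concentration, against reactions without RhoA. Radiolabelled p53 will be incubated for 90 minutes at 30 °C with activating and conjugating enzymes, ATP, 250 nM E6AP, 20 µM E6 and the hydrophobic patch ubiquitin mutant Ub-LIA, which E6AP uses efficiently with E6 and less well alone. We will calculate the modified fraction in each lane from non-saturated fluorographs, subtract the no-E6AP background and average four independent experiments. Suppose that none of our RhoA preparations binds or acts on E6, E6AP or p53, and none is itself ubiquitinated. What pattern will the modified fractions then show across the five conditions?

From the standpoint of a p53 molecule, the first minutes are spent meeting E6-bound E6AP. With E6 in 80-fold excess over the ligase, that complex should form readily. Meanwhile, the activating and conjugating enzymes pass Ub-LIA to E6AP, which transfers it to p53 and moves it out of the unmodified band. Over 90 minutes, the ligase may ubiquitinate itself and slow down, but it does so on the same schedule in every tube. Under the stated assumption, RhoA is a bystander throughout: it neither occupies a binding partner nor consumes ubiquitin as a competing substrate.

Ub-LIA makes transfer more dependent on E6, so it could magnify any interference with E6 stimulation. There must first be some interference to magnify, however, and none of these RhoA preparations acts on E6, E6AP or p53. The mutant is also the same in every reaction and is used efficiently when E6 is present. It may affect the overall yield or ladder length, but gives no reason for the conditions to differ.

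The p53 pool could also be almost fully modified well before the reaction is stopped. Non-saturated fluorographs would not prevent this biochemical plateau, which could conceal a modest change in rate. That would matter when using a flat result to exclude weak inhibition, but here the rates are already equal, so the fractions will match whether or not they plateau.

The modified fractions should therefore be essentially the same across all five conditions, and well above the no-E6AP background. Wild-type, constitutively active, inactive and truncated RhoA should each give about 100% of the background-subtracted value without RhoA, with only experimental scatter and no consistent ranking by activation state or truncation.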